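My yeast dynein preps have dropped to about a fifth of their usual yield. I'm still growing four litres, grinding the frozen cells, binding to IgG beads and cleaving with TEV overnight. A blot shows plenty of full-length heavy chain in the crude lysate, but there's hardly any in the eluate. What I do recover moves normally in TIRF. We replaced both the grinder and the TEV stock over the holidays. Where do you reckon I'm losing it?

My first bet is the new TEV, with your dynein still sitting on the beads. The grinder comes second, because a crude lysate boiled in SDS can show plenty of heavy chain from cells that never broke during grinding. Normal motility suggests the motor itself is fine.

Blot equivalent fractions of crude lysate, cleared supernatant, pellet, flow-through, eluate and beads boiled after cleavage. Use an antibody against the heavy chain or a retained tag, since TEV removes the ZZ tag.

If it's on the beads and still tagged, cleavage is failing. Split some loaded beads and compare your TEV with a borrowed, proven stock, with fresh 1 mM DTT, for one to two hours at 16 °C. Check the new stock's concentration too, as you may simply need more. If it's cleaved but stuck, try about 150 to 200 mM salt with a little Triton.

If it's in the pellet, look for intact cells under the microscope and add grinding cycles, recooling in liquid nitrogen between them. Well-broken cells would instead suggest aggregation from warming. If it's in the flow-through, try fresh IgG beads and longer binding.

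Should you still have recent beads in the fridge, recleave them with good TEV before growing another four litres. You may get both your answer and your protein.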